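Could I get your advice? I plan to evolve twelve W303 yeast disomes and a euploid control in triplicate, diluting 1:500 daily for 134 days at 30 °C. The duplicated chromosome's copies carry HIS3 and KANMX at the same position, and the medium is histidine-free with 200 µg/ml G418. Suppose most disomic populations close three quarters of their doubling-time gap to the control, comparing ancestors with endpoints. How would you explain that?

A 1:500 dilution allows about nine doublings a day, so you have roughly 1,200 generations. That is plenty for mutations that help cells tolerate an extra chromosome. But does the medium make them keep it? Simple loss removes one marker, so that is selected against. However, a cell can delete much of one copy, or move one marker onto another chromosome and lose the rest, and still grow without histidine in G418.

Such rearrangements are rare per division, but Ty elements and other repeats provide routes, and each culture goes through many millions of divisions daily. A single event could remove most of the burden, and even a 10% advantage would sweep in roughly 200 generations. That could produce your whole recovery.

So I would expect some populations to have improved by shedding duplicated DNA, and growth alone cannot tell you which. Check sequencing depth along the entire chromosome in ancestors and endpoint clones. Only where the disomy remains intact would I explain the narrowed gap by compensating mutations.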